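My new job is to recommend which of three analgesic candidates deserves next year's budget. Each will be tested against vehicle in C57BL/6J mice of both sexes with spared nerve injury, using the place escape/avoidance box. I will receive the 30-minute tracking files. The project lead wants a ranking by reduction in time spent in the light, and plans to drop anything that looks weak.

I should check each sex's vehicle time course before ranking anything. Males of this strain move increasingly into the light, but females can stay flat, so pooling could make us discard a useful compound.

For each mouse, I'll subtract percent time in light in the first five minutes from that in the last five. A sex counts if its vehicle mean has a confidence interval above zero, although only unstimulated controls could tie that rise to avoidance. I'll rank on drug-versus-vehicle shifts there, and mark all three candidates inconclusive in any failing sex.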